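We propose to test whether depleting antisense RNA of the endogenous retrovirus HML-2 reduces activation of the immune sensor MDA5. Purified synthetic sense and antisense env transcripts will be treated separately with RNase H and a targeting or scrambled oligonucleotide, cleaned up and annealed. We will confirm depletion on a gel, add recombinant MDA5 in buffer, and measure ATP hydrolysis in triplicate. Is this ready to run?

Review. Crediting a lost signal to one depleted component is risky when other contributors can change alongside it. Cycloheximide, given to raise cellular amino acids, also depletes an inhibitor of the growth pathway that senses them, possibly exaggerating their effect. In monocytes, HML-2 knockdown can lower distant retroviral families too, perhaps through interferon or NF-κB feedback, so those must be measured before HML-2 gets the credit.

For that to happen, however, other families must be present. These tubes contain only synthetic HML-2 RNA, with no genome from which anything else could be transcribed. The scrambled control and the gel are suitable validation, so run it as written.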